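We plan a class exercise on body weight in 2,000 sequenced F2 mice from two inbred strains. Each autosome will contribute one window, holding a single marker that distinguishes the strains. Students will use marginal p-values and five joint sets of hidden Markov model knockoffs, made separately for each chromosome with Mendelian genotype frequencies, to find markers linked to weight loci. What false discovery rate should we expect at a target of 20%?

You are comparing one-at-a-time scores with synthetic controls, which can mislead when a null candidate shares more of another candidate's signal than its control does. That is probably why, in dense sequence scans, even 50-state hidden Markov model knockoffs can exceed the target for common and rare variants, while sequential regression knockoffs hold it. Generator and score have to be judged together.

That route to error needs correlation among the tested markers, however. Yours lie on different chromosomes, which assort independently in an F2 cross. A marker unlinked to any weight locus has nothing to borrow, and its knockoffs come from the same genotype distribution, so it has no edge over them.

Expect the false fraction to average at most 20%, although any one list may be above or below that. Run the exercise with the knockoffs you have planned.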